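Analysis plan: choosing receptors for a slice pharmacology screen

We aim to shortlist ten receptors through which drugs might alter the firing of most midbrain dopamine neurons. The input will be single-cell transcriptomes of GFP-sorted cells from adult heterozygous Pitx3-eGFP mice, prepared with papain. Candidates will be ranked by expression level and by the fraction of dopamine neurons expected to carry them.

These transcriptomes come from cells that survive isolation and carry GFP, which does not guarantee dopamine identity. Over half can be low in dopamine transporter, against roughly a tenth by tissue estimates, and about half of that sorted group lacks dopamine markers. Ranking across all cells could therefore promote receptors of rare or non-dopaminergic cells.

We will retain only Th-expressing clusters and measure their abundance by in situ sequencing of age-matched sections, reporting unclassified cells because tissue counts may miss some. We will rank receptor coverage by summing, across retained subtypes, tissue share multiplied by receptor-positive fraction.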